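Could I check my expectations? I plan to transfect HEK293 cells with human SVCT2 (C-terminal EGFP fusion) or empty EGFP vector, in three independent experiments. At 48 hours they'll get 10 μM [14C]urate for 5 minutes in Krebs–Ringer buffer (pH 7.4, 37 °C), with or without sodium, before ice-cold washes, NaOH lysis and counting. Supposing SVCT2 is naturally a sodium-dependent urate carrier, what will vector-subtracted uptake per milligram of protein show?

My first thought is whether EGFP could interfere with folding or delivery to the plasma membrane. To change the qualitative result, it would have to remove nearly all surface activity. SVCT2's C-terminus is cytoplasmic and contributes to targeting, but the fusion leaves that sequence in place, and this family generally tolerates such tags. I could believe a modest change in rate, but loss of transport or sodium coupling seems unlikely. Fluorescence at the cell outline would be reassuring.

Next I wonder whether background could hide the signal. Urate is almost entirely anionic at pH 7.4, so it crosses membranes poorly, and HEK293 cells have little endogenous uptake. At 10 μM it is comfortably soluble. Even if that concentration is far below the Km, an overexpressed carrier should bring in measurable label within five minutes. These cells also lack functional uricase, and quick, cold washes should retain most of what enters.

So I expect clearly positive vector-subtracted uptake with sodium, falling to around zero when sodium is replaced isosmotically with choline or N-methyl-D-glucamine, provided each condition has its own vector control. SVCT2 wells should exceed vector wells in sodium and resemble them without it. The absolute pmol per milligram will depend on surface expression, but the sodium dependence should be evident.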